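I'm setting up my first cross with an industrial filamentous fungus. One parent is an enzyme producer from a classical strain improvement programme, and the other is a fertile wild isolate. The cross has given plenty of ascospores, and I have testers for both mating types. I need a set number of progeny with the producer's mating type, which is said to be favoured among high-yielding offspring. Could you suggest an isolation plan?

Measure how common that mating type is before fixing the batch size. Classical improvement usually involves mutagenesis, which can leave rearrangements and damaging mutations. Some spores then die, and the survivors may depart from 1:1 even when chosen randomly. If your type makes up a quarter, isolating twice your target delivers half of it. Being favoured among high yielders is entirely compatible with such scarcity.

Begin with 50–100 isolates from your own cross. Plate sparsely, allow time for late germination, and transfer every germling on the plates you use. For Trichoderma reesei, use about 30 ascospores per water-agar plate at 30°C for at least 48 hours.

Type them against both testers without screening for yield, and calculate the wanted fraction, p, with its binomial interval. Your pair may show no skew, but this is how to find out.

For a target of k, take the smallest n meeting np − 1.645√(np(1−p)) ≥ k − 0.5, which gives about 95% assurance. Use the interval's lower end to be cautious, and divide by the proportion of germlings that establish. Freeze leftover spores, and compare the final fraction with your estimate.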